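Weighing aphids on infected plants is meant to reveal whether a viral gene makes the plant a worse host. But on plants with defective gene silencing, virus with or without the gene can stunt them, one apparently through toxicity and the other by discouraging feeding. I take from this that matching endpoints can conceal different causes, and so hide what a deletion does.

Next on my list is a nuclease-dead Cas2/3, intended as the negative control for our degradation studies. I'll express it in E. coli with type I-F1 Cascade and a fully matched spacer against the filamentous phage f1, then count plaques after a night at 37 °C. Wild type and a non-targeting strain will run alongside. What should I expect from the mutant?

Like aphid weight, plaque number records that growth failed without saying why. The nuclease is my deleted gene, and bound Cascade could be my feeding deterrent, holding growth down once the other cause is gone. If so, the mutant will give few plaques, and I might wrongly decide that it still cuts.

Type I-F1 Cascade is known to suppress M13 without any Cas2/3, so equal protection there is no sign of enzyme activity. Because f1 is nearly identical to M13, I suspect that my mutant will resemble wild type. A strain with only Cascade and crRNA should show whether binding suffices.

For degradation itself, I'll transform with a multicopy target plasmid and a non-target one, taking non-target over target colonies per microgram in three independent experiments. Cascade partly hinders plasmids as well, so the Cascade-only strain sets my baseline. Wild type should stand well above it, and the dead mutant should sit near it.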